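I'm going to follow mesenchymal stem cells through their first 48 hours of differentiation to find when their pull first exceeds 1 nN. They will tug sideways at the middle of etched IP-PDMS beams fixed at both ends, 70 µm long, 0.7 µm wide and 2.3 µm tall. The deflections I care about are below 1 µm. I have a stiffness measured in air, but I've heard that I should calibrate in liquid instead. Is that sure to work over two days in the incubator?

Yes, for these beams and deflections it is dependable. Immersion lowers their measured stiffness about sixfold, after which warming and two days in medium make little difference. Your air value would make cells appear to cross the threshold while still well below it. Models won't substitute, as they come out roughly three to eight times too soft.

Push identically processed beams sideways at midspan with a calibrated atomic force microscope probe in 37°C medium, repeating across the 48 hours. Multiply each cell's deflection by that wet stiffness, and mark when the product passes 1 nN.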